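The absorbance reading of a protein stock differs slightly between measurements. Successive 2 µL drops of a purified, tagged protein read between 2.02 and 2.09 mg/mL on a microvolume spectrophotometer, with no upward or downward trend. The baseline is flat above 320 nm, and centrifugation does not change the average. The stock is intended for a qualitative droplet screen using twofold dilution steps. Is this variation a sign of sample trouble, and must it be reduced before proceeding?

No, this is ordinary measurement scatter, and it does not need to be reduced. The readings lie within about 2% of their midpoint, which is typical for separate 2 µL drops on a microvolume instrument. Small differences in how each drop sits on the pedestal are enough to account for it.

The other observations are reassuring. A flat baseline above 320 nm argues against light scattering from aggregates or droplets, the unchanged average after centrifugation shows that no appreciable protein is pelleting, and the lack of a trend argues against evaporation or settling. A 2% uncertainty is also negligible beside twofold dilution steps, so it will not affect the interpretation of the screen.

Use the average, about 2.05 mg/mL, and proceed. When converting to molarity, use the extinction coefficient and molecular mass of the whole construct, including the tag. The instrument's default setting, which treats an absorbance of 1 as 1 mg/mL, can be considerably off, especially for disordered proteins with few aromatic residues.

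For the screen itself, make the dilution series in storage buffer, then add the same volume of each dilution to the assay buffer. This keeps salt and glycerol carryover constant, so that protein concentration is the only thing changing between wells. Include a buffer-only well and score everything after the same incubation time.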